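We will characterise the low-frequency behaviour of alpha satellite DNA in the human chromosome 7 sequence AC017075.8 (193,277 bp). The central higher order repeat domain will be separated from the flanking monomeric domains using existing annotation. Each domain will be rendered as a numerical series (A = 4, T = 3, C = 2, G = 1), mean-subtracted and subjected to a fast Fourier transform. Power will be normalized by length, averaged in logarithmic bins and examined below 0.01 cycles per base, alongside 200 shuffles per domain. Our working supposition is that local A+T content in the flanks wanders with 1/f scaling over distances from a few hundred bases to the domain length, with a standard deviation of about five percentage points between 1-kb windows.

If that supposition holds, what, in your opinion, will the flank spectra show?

A single-number encoding can hide some kinds of compositional variation, so it is worth checking whether yours sees this one. A and T average 3.5, while C and G average 1.5, so a five-point change in A+T shifts the local mean by about 0.1. That gives a variance of 0.01 between 1-kb windows. Shuffled sequence has a per-base variance of roughly 1.2, giving only about 0.0012 between such windows. Your proposed variation is therefore around eight times the shuffle level. Cancelling it would require large, coordinated changes in A versus T or C versus G, which there is little reason to expect. Mean subtraction removes only the zero-frequency term.

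The shuffles also differ from the flanks in lacking the monomer repeat. In the real sequence, some variance is concentrated in monomer harmonics, so the background between peaks may lie below the shuffled floor. Subtracting that floor would not cancel the background exactly and could distort a fitted slope near the crossover. The discrepancy is at most about the size of the floor itself, however, so it cannot conceal the much larger excess at the lowest frequencies.

If your supposition holds, I expect the flank spectra to rise clearly above the flat shuffle baseline towards low frequencies, with a log-log slope approaching −1. For flanks a few tens of kilobases long, rough estimates put the power at ten to twenty times the baseline near 0.0001 cycles per base and two to three times near 0.001. The curve should flatten at around 0.001–0.003, with a separate monomer peak near 0.00585. The lowest bins will be ragged because they contain few Fourier components. Estimate the exponent with a power law plus a freely fitted constant, excluding the monomer peak, since a straight line fitted all the way to 0.01 would be too shallow.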